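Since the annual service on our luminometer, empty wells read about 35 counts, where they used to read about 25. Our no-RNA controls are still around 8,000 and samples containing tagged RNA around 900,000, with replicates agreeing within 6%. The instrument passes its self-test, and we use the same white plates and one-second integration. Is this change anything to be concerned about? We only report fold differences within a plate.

No, this is nothing to be concerned about, and you can carry on as usual. An extra 10 counts is about 0.1% of your no-RNA control and about 0.001% of your sample signal, far below the 6% variation between replicates.

Even without blank subtraction, adding 10 counts to both readings only moves your fold difference from 112.5 to about 112.4. A small shift like this is unsurprising after a service, when the optics may have been cleaned or the detector adjusted, and your unchanged controls show that the assay is behaving as before.

Note the new baseline and service date in the instrument log, and keep including a few empty wells. I would only contact the engineer if the blanks kept climbing into the hundreds or became erratic.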